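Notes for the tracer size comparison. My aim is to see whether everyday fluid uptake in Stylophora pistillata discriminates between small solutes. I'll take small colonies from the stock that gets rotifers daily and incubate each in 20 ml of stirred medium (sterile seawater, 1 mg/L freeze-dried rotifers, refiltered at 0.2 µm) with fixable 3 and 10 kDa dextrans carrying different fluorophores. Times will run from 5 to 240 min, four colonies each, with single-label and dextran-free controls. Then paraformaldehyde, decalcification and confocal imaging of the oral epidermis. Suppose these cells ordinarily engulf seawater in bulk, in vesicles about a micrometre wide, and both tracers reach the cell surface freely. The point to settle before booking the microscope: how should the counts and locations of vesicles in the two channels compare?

I'm really detecting fixed fluorophore in compartments bright enough to count. Both dextrans are only a few nanometres across, hundreds of times smaller than a micrometre-wide vesicle. With free access to the surface, each gulp should capture both in the proportion supplied, and their different diffusion rates shouldn't matter.

Could the rotifer supplement be creating the uptake? Dissolved nutrients can prompt feeding responses, but 1 mg/L is only 20 µg per incubation before filtration removes the particles, and these colonies already receive rotifers daily. Any stimulation would probably change how many vesicles form, equally in both channels. To alter the comparison, this trace of food would have to induce a size-selective route rivalling the bulk uptake I'm assuming already operates, which seems very unlikely.

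Could detection create or hide a difference? Coral fluorescent proteins, symbiont chlorophyll and bleed-through can mimic shared spots, but my dextran-free and single-label controls reveal those. Unequal brightness or retention through fixation could lose faint vesicles from one channel, especially at five minutes. That should affect the dimmest spots without creating a separate bright population. If the cells really did discriminate, I'd instead see clearly labelled vesicles persistently lacking the other tracer, or consistently different distributions. If there were no uptake, I'd see only surface label and background.

I therefore expect essentially equal counts in the two channels, with the same vesicles in the same places carrying both dextrans. They should appear together near the apical surface, accumulate together and move deeper together, with counts perhaps levelling off as vesicles fuse or recycle. Raw intensities needn't match, because the dyes differ. I'd book the microscope and score the double-labelled fraction in each direction, expecting both to be high, as they should be for uptake that doesn't discriminate between 3 and 10 kDa.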